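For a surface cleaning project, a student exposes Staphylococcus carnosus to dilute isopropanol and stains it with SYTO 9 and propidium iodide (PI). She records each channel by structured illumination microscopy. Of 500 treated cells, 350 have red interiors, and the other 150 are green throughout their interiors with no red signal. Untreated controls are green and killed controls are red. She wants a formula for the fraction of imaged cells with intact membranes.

The formula follows from dye access. SYTO 9 enters cells whatever their condition, while PI needs a damaged membrane. A green interior without PI therefore marks an intact cell (I), and a red interior marks a damaged one (R).

A third term is sometimes needed. SYTO 9 also holds to the cell outline, where PI does not replace it, so damaged cells apparently lacking nucleic acids can persist as hollow green rings (H). Widefield imaging merges these with intact cells. Barring substantial extracellular PI, green then gives only a ceiling on survival and red a floor on damage. Findings vary among labs, so look inside the green cells for each new treatment.

Here the images already resolve those interiors, and all 150 are filled. Thus H = 0, and I/(I+R+H) reduces to the ordinary ratio:

I/(I+R) = 150/(150+350) = 0.30.

She should report 30% of imaged cells as membrane-intact, with no correction. Colony counts would be needed only if she went on to claim that those cells can grow.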